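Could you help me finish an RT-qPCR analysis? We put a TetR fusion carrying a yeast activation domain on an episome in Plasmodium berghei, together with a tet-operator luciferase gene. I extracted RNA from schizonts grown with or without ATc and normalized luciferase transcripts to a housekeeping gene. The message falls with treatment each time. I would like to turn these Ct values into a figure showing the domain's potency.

Your figure first needs parasites expressing unfused TetR. TetR alone can drive repressible expression in P. berghei, potentially explaining your whole drop, although this is established for only one reporter design.

1. Integrate both constructs singly at one locus, since episome numbers vary. Keep promoters and reporter identical, and confirm comparable protein levels.
2. In untreated schizonts, calculate ΔCt as reporter minus housekeeping Ct.
3. Assuming efficient amplification, plot 2^(TetR-only ΔCt − fusion ΔCt). If TetR-only is barely detectable, subtract normalized abundances instead.
4. Claim potency only if the fusion is significantly higher across independent preparations.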